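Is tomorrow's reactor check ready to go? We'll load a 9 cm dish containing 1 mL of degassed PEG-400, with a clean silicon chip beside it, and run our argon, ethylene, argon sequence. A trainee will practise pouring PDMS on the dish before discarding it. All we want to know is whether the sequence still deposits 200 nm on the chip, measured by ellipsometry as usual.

Casting over a film that rests on a pool always makes me work out the depth. If its undulations can't settle on something firm, the film probably breaks and slips under. Your PEG will be about 170 μm deep, far above the 20–30 μm needed for transfer, so the practice slab would peel off as ordinary hydrophobic silicone.

That cannot affect your answer, however. The film you are measuring grows directly on solid silicon and never has PDMS poured on it. Whether the neighbouring skin survives casting has no bearing on its thickness, and nobody is judging the reactor by the slab.

Go ahead with the dish as it is. Put the chip in its usual position, run the sequence, and compare the ellipsometer reading with your 200 nm target.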